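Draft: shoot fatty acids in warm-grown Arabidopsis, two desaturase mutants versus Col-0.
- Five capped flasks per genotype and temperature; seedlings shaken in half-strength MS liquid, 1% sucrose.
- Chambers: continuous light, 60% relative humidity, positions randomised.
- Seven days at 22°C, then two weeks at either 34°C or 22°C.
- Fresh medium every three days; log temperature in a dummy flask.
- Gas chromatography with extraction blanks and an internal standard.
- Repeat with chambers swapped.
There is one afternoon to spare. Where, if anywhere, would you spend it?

A chamber set to 34°C does not guarantee seedlings at 34°C, because capped flasks under continuous light can run warmer than the surrounding air. The dummy flask measures the temperature that matters, though. Randomised positions spread local differences in light and heat across genotypes, and swapping chambers separates temperature from the quirks of either cabinet.

Does 60% relative humidity mean the same thing at both temperatures? It does not, since the warmer air has about twice the drying power. For plants in pots, that could mix water stress into the heat response. These seedlings, however, sit in liquid beneath a nearly saturated headspace, so chamber humidity barely reaches them. Any extra evaporation past the caps has only three days to concentrate the medium before it is replaced.

Could the liquid itself differ between treatments? Warm medium holds less oxygen, and sucrose may be consumed at different rates. Both could influence desaturation, but shaking keeps the cultures aerated and regular renewal limits depletion. Col-0 shares those conditions at each temperature. The results will describe sucrose-fed liquid cultures, which is a reasonable scope for comparing genotypes.

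What about treating the seedling as one tissue? Roots and green tissue have very different fatty acid profiles, so a shifting ratio between them could mimic a temperature effect in whole-plant extracts. The stated measurement is on shoots, which removes that problem. Shoots will include some tissue formed at 22°C, but a week-old seedling is tiny, and two further weeks allow considerable growth and lipid turnover.

Prolonged heat may stunt the plants, perhaps the mutants especially. That would be part of the phenotype, gas chromatography needs little material, and an afternoon could not predict a two-week response anyway. Five flasks provide true replication, while the blanks and internal standard cover contamination and extraction losses.

None of these concerns leaves a gap that a few hours of testing would close. I would spend the afternoon on something else and run the draft unchanged.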